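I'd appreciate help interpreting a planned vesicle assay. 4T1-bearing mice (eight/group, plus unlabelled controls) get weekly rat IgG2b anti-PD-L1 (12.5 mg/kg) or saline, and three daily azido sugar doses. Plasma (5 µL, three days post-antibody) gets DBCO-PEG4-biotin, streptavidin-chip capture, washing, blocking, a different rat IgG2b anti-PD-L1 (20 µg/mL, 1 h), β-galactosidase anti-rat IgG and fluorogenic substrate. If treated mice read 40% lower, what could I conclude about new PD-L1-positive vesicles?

Let's start with what a sandwich assay assumes. On vesicles from untreated cultures, PD-L1 is unoccupied, whereas ours may arrive coated with therapeutic antibody that blocks the detection antibody. But we then add anti-rat IgG, which sees both, since both are rat IgG2b. An occupied site still gives signal, and a vacated one can be refilled. If the epitopes differ, double binding would raise the reading. Masking is therefore an unlikely source of a 40% fall.

We also assume that captured PD-L1 is vesicular. In plasma, labelled soluble PD-L1 can be captured too, so we should check that the difference persists in a size-exclusion vesicle fraction.

Finally, plasma levels reflect removal as well as release. Antibody coating could speed clearance, and smaller tumours could shed less. Either could plausibly account for 40%.

So we can read this as a probably real fall of about 40% in circulating, newly labelled PD-L1 signal, after subtracting unlabelled controls, consistent with fewer new PD-L1-positive vesicles or less PD-L1 on each. We cannot yet say that production per tumour cell fell. We should compare against tumour burden, and spike drug into saline-group plasma to confirm that it does not lower the reading.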